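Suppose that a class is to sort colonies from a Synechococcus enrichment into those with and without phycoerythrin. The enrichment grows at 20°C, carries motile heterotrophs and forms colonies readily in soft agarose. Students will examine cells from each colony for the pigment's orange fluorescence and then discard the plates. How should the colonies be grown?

Any plating method relies on distance to keep organisms apart, and distance is a poor barrier to those that move. Pour-plate colonies of Synechococcus often contain heterotrophs, probably because these swim through the gel. Someone seeking pure stocks would therefore dry dilute drops on a filter over agar containing live helpers.

For such arrivals to mislead the class, however, they would have to supply the signal being scored. Heterotrophs make no phycoerythrin, and no colony will become a stock.

Use ordinary pour plates. Mix serial dilutions into cooled 0.3% agarose medium, incubate at the usual light and temperature, and score the pigmented cells of well-separated colonies.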